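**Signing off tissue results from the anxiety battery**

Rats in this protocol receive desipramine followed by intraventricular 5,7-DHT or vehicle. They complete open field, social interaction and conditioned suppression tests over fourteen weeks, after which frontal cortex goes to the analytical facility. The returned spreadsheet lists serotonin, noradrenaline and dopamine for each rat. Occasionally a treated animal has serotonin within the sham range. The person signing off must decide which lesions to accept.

Accepting every treated rat on the strength of the group mean could let a failed infusion through. Judge each by its terminal value, as usual. Normal late values are expected after local orbitofrontal infusion, which largely spares raphe cell bodies and can allow recovery by about three months. Our ventricular route damages those cell bodies, so depletion should persist and no early cohort is needed.

1. Check standards and sample labels, because a handling error can resemble a failed lesion.
2. Test raw serotonin concentrations against shams from the same run, which controls for batch differences. Expect roughly a fifth of the sham level or less.
3. Compare noradrenaline and dopamine in the same way, since their loss would weaken a conclusion specific to serotonin.
4. Reassay any treated rat in the sham range and read its surgical notes. With this route, faulty delivery is more plausible than recovery.
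5. Apply the depletion criterion set before the experiment, blind to behavior, and report every exclusion. This keeps the outcome from influencing which rats remain.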